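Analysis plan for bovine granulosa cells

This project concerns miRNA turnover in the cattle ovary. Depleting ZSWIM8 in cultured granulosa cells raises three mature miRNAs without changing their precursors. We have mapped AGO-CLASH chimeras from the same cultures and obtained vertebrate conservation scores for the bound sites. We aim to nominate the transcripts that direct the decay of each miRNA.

Chimeras will serve only as evidence of binding, because high counts mostly mark well-expressed, readily ligated ordinary targets. We will retain UTR or noncoding sites having a perfect seed match, no subsequent mismatch run longer than seven, and six or more consecutive pairs in the miRNA's final 13 nucleotides. Seed and 3′ segments must each have positive phyloP scores. Since 3′ pairing drives decay, we will order survivors by RNAhybrid energy for the miRNA's 3′ region alone, most negative first. Experience elsewhere is mixed, so we will verify that orthologs of known triggers rank well.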